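A treatment pushed beyond what is needed can reduce the very yield it was meant to raise. Detergent, for example, is routinely used to free nuclei from tissue. Frozen shrimp digestive gland releases them simply on thawing in buffer, and detergent can then ruin them, probably by attacking them directly. The poor yield looks like too little treatment, inviting more.

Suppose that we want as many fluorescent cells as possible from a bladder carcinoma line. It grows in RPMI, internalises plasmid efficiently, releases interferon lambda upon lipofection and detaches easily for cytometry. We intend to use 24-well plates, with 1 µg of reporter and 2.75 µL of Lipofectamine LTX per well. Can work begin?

Plasmid corresponds to detergent: it is supplied liberally, although entry, like nuclear release, is already easy. The surplus may excite defences that curb expression, making a usable line seem stubborn. Unlike detergent, however, plasmid cannot be omitted, so its best level must be found.

PC-3 cells yield considerably more positives at 0.1 µg than at 1 µg, probably owing to weaker DNA sensing. To learn whether the bladder line agrees, first test five doses from 1 down to 0.05 µg. Hold lipid at 2.75 µL, add no empty vector, and select the smallest dose that gives the top positive fraction.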